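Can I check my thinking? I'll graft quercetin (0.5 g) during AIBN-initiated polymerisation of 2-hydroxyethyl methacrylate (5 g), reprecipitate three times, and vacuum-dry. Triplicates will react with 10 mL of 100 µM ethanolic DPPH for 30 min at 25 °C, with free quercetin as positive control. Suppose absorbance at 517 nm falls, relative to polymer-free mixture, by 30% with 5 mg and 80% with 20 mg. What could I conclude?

Your assay contains 1 µmol of DPPH, so the two doses consume about 0.3 and 0.8 µmol. At roughly four radicals per quercetin, that takes only about 20 to 60 µg, or 0.3 to 0.5% of the polymer's mass. Some flattening at the higher dose is expected as DPPH runs down.

Since nearly all your sample is backbone, could that be doing the bleaching? The 20 mg dose contains about 150 µmol of repeat units, so about one in 200 would have to react. But poly(HEMA) offers only esters and primary alcohols, and DPPH already tolerates a vastly greater amount of primary alcohol in the ethanol. Sorption is also a poor explanation, since 20 mg of dissolved or swollen polymer would have to strip most of the dye from 10 mL of a good solvent. Any haze would raise the absorbance. A quercetin-free poly(HEMA) blank would document this, and I'd expect it to show very little.

Leftovers from the synthesis are the other candidate. AIBN barely decomposes in 30 minutes at 25 °C, and neither HEMA nor the usual precipitation solvents reduce DPPH appreciably. Free quercetin matters more, because retaining roughly 5% of your feed could supply the signal. However, each reprecipitation opens up the chains and releases trapped material, so three rounds should get well below that, provided quercetin stays soluble in the liquor. I'd only be concerned if you precipitated into something like plain water or hexane, or if the last supernatant still contained quercetin.

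You could reasonably conclude that the purified polymer has dose-dependent radical-scavenging activity, attributable to incorporated quercetin that retains reactive phenolic groups. Half the DPPH would be consumed at roughly 1 mg/mL under these conditions. Your positive control lets you express that as quercetin equivalents, although this measures activity rather than loading, and direct evidence of covalent attachment would come from something like size-exclusion chromatography with UV detection.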